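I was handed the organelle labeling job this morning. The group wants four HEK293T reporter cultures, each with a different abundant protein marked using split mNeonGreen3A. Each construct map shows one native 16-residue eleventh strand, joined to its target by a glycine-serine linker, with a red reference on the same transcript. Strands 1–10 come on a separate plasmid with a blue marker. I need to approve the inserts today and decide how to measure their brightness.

I will approve the native strand as drawn. Trimming its tail and screening added aspartates would matter if I were putting several copies in one chain, where they add little signal, probably because neighboring repeats stick together. Each of these proteins carries just one copy, and that tag ordinarily comes close to intact mNeonGreen3A, so I have no reason to alter it. I will transfect with fourfold excess large-fragment plasmid, hold total DNA constant, and report the median green-to-red ratio in blue-positive cells for each target.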